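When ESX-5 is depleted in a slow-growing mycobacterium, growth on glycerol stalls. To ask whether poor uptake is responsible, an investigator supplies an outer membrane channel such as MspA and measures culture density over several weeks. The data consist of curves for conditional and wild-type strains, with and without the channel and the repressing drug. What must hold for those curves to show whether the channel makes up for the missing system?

Leave both copper and zinc out of the medium, which means preparing it from individual components. The reason follows from what a growth curve records.

Density rises only if cells are both fed and free from inhibition. A channel may solve the feeding problem while also admitting metals that cells with imperfect ESX-5 activity cannot handle. That mechanism is unproven, but 7H9's copper, about 4 µM, and its zinc, about 3.5 µM, are each sufficient to inhibit. With two sufficient causes, removing only copper cannot restore growth. Standard iron does not inhibit and can be supplied if cultures struggle.

Next, consider which control detects this. Wild type with the channel is unaffected, so it cannot. The conditional strain can be sensitive without the drug, so compare its unrepressed porin and empty-vector versions. Once they grow alike, ask whether the repressed porin culture matches them in the same medium while the repressed vector culture stalls.

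This reasoning rests on one M. tuberculosis strain, with no known toxicity threshold. Reintroduce each metal individually to check it in another.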